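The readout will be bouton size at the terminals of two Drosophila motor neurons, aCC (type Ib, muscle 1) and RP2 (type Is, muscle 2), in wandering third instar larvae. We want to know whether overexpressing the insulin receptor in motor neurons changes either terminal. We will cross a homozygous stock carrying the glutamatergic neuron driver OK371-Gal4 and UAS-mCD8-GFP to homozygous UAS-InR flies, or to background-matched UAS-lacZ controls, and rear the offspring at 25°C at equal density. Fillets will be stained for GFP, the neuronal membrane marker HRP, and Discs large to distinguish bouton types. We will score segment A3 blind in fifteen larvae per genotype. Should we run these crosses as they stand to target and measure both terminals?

The first requirement is that the transgene reaches both cells. Larval motor neurons of types Ib and Is are glutamatergic, and OK371-Gal4 drives expression in both classes from embryonic stages through the third instar. It should therefore cover aCC and RP2 during the several days in which their terminals grow. Expression in other glutamatergic neurons prevents a claim of strict cell autonomy, but the stated question concerns overexpression in motor neurons generally.

Next comes dosage. With homozygous parents and the usual autosomal insertions, every larva inherits one driver, one GFP reporter and one copy of either UAS-InR or UAS-lacZ. Both groups thus have two UAS constructs competing for Gal4, so reporter competition does not favour either. Matched background, temperature and density cover the main unrelated influences on growth. Expression is also largely neuronal, so the receptor is not being driven in the muscle or fat body, where it would directly alter the target or systemic growth.

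The terminals must then be identifiable, although GFP labels their neighbours too. Muscle 1 receives its Ib input from aCC. Muscle 2 receives a Ib input from a different neuron, plus a Is branch from RP2, which is the shared Is neuron of the dorsal muscles. Muscle position and bouton type together therefore specify each cell. Classifying by size would be circular, because enlarged Is boutons might be scored as Ib. The design avoids this with Discs large, which is much stronger around Ib boutons, while HRP allows each branch to be followed as a whole. Both muscles lie near the dorsal midline, but an ordinary careful midline cut preserves them.

Finally, the measurement must resolve a useful difference. Type Is boutons are roughly 1–3 µm across and Ib boutons roughly 2–5 µm, against a confocal lateral resolution of about 0.25 µm. Each terminal provides many boutons to average. Fifteen larvae per genotype give about 80% power for a difference of one between-animal standard deviation, or around 15–20% if animals vary by that much. Subtler effects could be missed, but this is a reasonable sensitivity for the question.

None of these considerations calls for a change, and the crosses should be run as they stand.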